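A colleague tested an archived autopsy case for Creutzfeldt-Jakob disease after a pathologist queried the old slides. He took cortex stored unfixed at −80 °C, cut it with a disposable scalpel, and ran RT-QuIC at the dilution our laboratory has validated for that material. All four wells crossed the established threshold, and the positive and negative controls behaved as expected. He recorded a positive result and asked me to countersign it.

Apply the laboratory's established criteria and sign off the positive. Extra precautions arise with formalin-fixed, paraffin-embedded brain, where a microtome can pass prions between blocks and concentrated dewaxed negatives can react spuriously. That material needs clean cutting and a calling dilution chosen against its own matched negatives. His cortex was frozen unfixed and cut with a disposable scalpel, so it met neither wax nor microtome. He used settings validated for his specimen, and the controls passed. There is no reason to recut or choose another dilution, and his report can go out as written.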